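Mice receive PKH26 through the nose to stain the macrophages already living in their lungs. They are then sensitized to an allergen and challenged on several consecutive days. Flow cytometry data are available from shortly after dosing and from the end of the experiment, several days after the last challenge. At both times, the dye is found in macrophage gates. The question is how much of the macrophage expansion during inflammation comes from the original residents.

Counting every stained event in a macrophage gate as a resident could overestimate the resident contribution. A cell can carry dye because it was stained initially or because it acquired dye later. During allergen challenge, dendritic cells can become temporarily positive. They share CD11c, CD11b and MHCII with interstitial macrophages, so in a loose gate:

Apparent labeled macrophages = labeled macrophages + labeled dendritic cells included by mistake.

The last term can be negligible at baseline, after saline and at the endpoint, yet matter during challenge. The procedure follows from this.

1. Sample while that term can be large. For challenges on days 7–11, harvest on day 8 and preferably on day 11 or 12. Use three or four labeled mice per allergen and saline group.
2. Because inflammation alters autofluorescence, set thresholds with an undyed, allergen-exposed mouse.
3. Because monocytes, eosinophils and neutrophils can stay negative while dendritic cells acquire dye, gate all four, plus both macrophage compartments. Separate dendritic cells by low CD68, or by CD64 and MerTK, before viewing PKH26. Keep the panel constant.
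4. Because population sizes change, report both positive counts and the labeled fraction, which is positive cells divided by all cells in that gate.
5. Because initial staining is incomplete and can include cells gated as interstitial macrophages, measure each compartment early. Roughly a fifth may start unlabeled, and Siglec-F helps reveal alveolar contamination. Growth at a stable fraction suggests proliferation, which Ki67 can corroborate. A falling fraction suggests recruitment or dye dilution.

Accept specificity if non-macrophages stay near control levels during challenge. Otherwise, see whether the result survives stricter dendritic cell exclusion, and seek evidence of residency beyond dye.

The evidence is limited, and engulfment of stained cells is only a proposed route. The peak of uptake is unknown, so follow a single negative day with another harvest.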